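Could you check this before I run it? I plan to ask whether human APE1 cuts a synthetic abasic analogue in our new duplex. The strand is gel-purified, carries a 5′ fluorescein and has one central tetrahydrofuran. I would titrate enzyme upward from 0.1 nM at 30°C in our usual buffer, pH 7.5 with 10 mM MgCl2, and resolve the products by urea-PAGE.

Truncated synthesis products could pass for cut DNA, but gel purification has dealt with those. More interesting is that you are judging an altered substrate under conditions inherited from the natural one. That underrates any candidate whose working range lies elsewhere, as when an acid-loving enzyme that digests plant cell walls looks nearly dead in neutral buffer. APE1 has such a substrate: it barely cuts peptide-thiazolidine adducts in your buffer, yet cuts them at pH 6.8 with 0.1 mM magnesium.

The error requires a lesion that needs different conditions, however, and yours is tetrahydrofuran. Like an ordinary abasic site, it is cut well in standard buffer. Run the plan as written, sample over ten minutes, and quantify the shorter band beside your usual enzyme-free lane.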